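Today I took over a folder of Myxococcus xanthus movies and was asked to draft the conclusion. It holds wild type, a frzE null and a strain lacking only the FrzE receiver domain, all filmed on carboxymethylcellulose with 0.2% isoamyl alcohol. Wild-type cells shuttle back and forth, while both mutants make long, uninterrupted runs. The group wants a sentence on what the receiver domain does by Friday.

The only dose here is 0.2%, which is on the wild-type plateau. A strain missing a brake can stop reversing there, probably from too much signal, so resembling the null does not make this domain an activator. I need a titration from zero, closely spaced near 0.075%, to see whether the mutant exceeds wild type before falling. Above all, I will delete the amplifier gene frzZ in that strain and refilm at 0.2%. Recovery toward the frzZ single mutant's rate would indicate over-signaling, while a signal shortage predicts no rescue. Friday's sentence must stay provisional.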